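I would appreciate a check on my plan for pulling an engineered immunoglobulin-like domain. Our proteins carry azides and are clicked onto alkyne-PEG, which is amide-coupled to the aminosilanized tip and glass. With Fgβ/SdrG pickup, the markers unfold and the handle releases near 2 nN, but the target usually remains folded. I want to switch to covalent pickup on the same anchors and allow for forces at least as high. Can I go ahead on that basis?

Yes, that is a reasonable planning assumption. Covalent pickup can lower the ceiling when tethers depend on fresh maleimide-thiol adducts. Those probably strengthen through ring hydrolysis during repeated reversible pulls, an opportunity that a once-pulled tether misses. Your proteins are attached through triazoles and amides at both ends, so there is no such adduct to condition and no reason for an alkaline treatment.

Proceed in the ordinary way.

1. Calibrate a cantilever and choose a deflection range with comfortable room above 2 nN.
2. Run a short pilot to see where detachment occurs. The weakest link, which may be in the silane attachment or the pickup junction, will set the limit.
3. Keep single tethers with the full marker pattern, and have spare tips ready, since covalent pickup uses up binding sites.
4. Compare the two handles by median and upper-percentile force at similar loading rates, obtained from retraction speed times the final slope of force against piezo displacement.

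If the target still stays folded, report its stability up to the forces you measured.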